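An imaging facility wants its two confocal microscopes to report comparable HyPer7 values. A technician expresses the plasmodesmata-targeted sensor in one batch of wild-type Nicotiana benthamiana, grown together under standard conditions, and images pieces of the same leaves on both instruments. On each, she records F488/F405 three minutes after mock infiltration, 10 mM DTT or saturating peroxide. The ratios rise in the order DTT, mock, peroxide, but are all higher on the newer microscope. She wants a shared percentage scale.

**Question 1. When does giving each group its own DTT minimum distort a comparison?**

It does so when a genotype or treatment changes how the tissue responds to DTT. In leaves depleted of salicylic acid or overexpressing peroxidase, DTT can oxidise HyPer7, probably by provoking peroxide production. That group's minimum is then too high, and its oxidation is understated.

**Question 2. Does that concern apply to these groups?**

It does not. Both groups are the same wild-type leaves, so there is no difference in redox background, and DTT lowers the ratio below mock on both instruments. DTT is also a reasonable floor for wild-type plasmodesmata. The offset reflects the instruments, for example their relative laser powers.

**Question 3. What should she calculate?**

She should use the ordinary calibration separately for each microscope, with its own DTT ratio as Rmin and its own peroxide ratio as Rmax. With settings held fixed, she calculates 100 × (R − Rmin)/(Rmax − Rmin) for the mock samples and compares the instruments. The result is an operational oxidation index and does not give peroxide concentration.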